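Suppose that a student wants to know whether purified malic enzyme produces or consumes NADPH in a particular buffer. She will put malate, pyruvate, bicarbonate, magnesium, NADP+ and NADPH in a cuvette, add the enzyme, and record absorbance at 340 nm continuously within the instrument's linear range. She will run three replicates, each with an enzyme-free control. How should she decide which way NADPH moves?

Read the direction from the slope of each trace, after subtracting the control's slope. NADPH absorbs at 340 nm and NADP+ essentially does not, so a positive slope means production and a negative slope means consumption.

Fresh samples and a separate calibrated assay are needed when an NADP direction comes from untargeted metabolomics, which has pointed the wrong way in cultured cancer cells. Here, however, NADPH is watched in the reaction itself, with no harvest, extraction or cell normalization involved. The student should report the direction that her traces show.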